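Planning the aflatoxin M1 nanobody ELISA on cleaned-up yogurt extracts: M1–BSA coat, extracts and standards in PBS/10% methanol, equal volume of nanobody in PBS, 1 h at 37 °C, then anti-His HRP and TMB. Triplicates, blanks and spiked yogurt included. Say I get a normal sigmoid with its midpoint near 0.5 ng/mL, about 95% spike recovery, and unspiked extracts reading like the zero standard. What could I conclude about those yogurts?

Let's follow what touches the nanobody and the toxin, starting with methanol. It keeps M1 dissolved, but could also weaken binding. Mixing equal volumes takes us to 5%, which these generally robust domains usually tolerate for an hour at 37 °C. Standards and extracts contain the same amount, so any shift is already in our curve. To hide contamination, methanol would have to act differently in the samples or largely abolish competition, and the normal sigmoid and good recovery argue against both.

Next we have the yogurt and its cleanup. Residual acid or protein could alter binding, while casein, filters or tubes could retain toxin. A false negative would need substantial loss or an offsetting rise in signal, yet we recover 95% of a spike put into the yogurt. Native M1 may be somewhat harder to extract than a fresh spike, but its association with casein is noncovalent, so a large hidden pool is unlikely.

Then there are the coat and detection reagents. If the nanobody bound only BSA or the linker, or anti-His HRP simply stuck to the plate, free M1 wouldn't give us that competition curve. Washing removes soluble extract components before TMB, and the blanks check the remaining background.

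So we can conclude that these yogurts contain no M1 detectable by this assay. We report them as below the detection limit, which we calculate from the scatter of the blank extracts. With a midpoint of 0.5 ng/mL, that might be roughly 0.05–0.15 ng/mL of extract. Multiplying by millilitres of final extract per gram of yogurt gives µg/kg. Whether this also demonstrates compliance depends on that factor: a 0.5 µg/kg limit is within reach if we haven't diluted much, whereas 0.05 µg/kg would probably need a concentrated extract and a spike at that level.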